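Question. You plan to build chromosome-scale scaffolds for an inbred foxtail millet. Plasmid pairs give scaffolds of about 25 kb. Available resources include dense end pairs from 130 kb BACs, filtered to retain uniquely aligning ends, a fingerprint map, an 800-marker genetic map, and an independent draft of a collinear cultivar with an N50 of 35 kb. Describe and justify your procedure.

Model answer. False joins through repeats are the familiar danger, but keeping only unique ends largely deals with them.

The harder problem is that the next available links are much longer than the units to be ordered. Such links connect distant units while leaving adjacent ones unconnected. Several chains may then thread through one region, each treating the others' contents as missing.

A 130 kb BAC reaches across about five of these scaffolds, so an overlong assembly with poor local order should be suspected. This happens in rice despite dense ends, though its extent in millet needs checking. Fingerprints are too coarse to repair it.

I would therefore make intermediate-range joins first, using the other cultivar. Its fragmentation is acceptable because independent drafts mostly break in different places. After finding unique alignment anchors, I would join scaffolds lying consecutively on one of its scaffolds, with two pieces of support each, borrowing order, orientation and rough spacing but never sequence. Only then would I add BAC pairs and anchor to the genetic map. Marker order should agree, and the total span should be close to the expected genome size.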